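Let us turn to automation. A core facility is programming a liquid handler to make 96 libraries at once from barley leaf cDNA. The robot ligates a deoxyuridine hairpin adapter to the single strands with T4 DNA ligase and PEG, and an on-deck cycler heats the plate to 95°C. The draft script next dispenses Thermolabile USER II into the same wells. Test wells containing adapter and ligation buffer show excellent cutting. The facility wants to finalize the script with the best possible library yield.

That script needs a purification between the heater and the enzyme. Perfect pipetting does not change the chemistry: in a finished, heated ligation, roughly nine in ten ligated hairpins stay shut. The test wells cannot reveal this, because they never held a completed reaction. Nor does direct addition in a commercial kit validate this mixture.

Have the robot dilute each 20 µL reaction to 50 µL with water and pass it through silica that retains short single strands. Collect 16 µL in water, dispense 2 µL each of 10× CutSmart and 1 U/µL USER II, and hold at 37°C for 15 minutes. Purify once more before amplification. Specify an adapter with deoxyuridine in the stem, which cuts better than the loop.

With spin columns, you can expect about eight times more opened template, even after losses. Do not assume a silica plate recovers as well, but measure it with a product-sized oligonucleotide. Finally, replace those test wells with a defined-length cDNA mimic that undergoes every step. Run equal digested and undigested portions on a denaturing gel. One minus the ratio of their intact ligated bands, digested over undigested, gives the fraction opened.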